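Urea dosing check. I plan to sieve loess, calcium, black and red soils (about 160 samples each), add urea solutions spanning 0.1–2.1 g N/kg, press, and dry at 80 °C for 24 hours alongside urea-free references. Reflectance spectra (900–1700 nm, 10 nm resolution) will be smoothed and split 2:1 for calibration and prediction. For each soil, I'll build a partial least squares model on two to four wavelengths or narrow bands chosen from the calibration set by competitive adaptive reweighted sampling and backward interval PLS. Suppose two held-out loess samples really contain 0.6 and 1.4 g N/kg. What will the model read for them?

Selecting a few near-infrared bands works best on dry, uniform powders in which one ingredient varies against a steady background. Field soils often break that assumption because moisture, texture, clay and organic matter all vary together. Your samples are much closer to the ideal, since each model covers one sieved, pressed and dried soil with urea as the main variable.

I did consider whether two to four bands would discard information needed to separate nitrogen from the background. That would matter if the background varied in several independent ways, each comparable to the urea signal. Here you mainly have small differences in scattering and residual water. Urea has N–H overtone absorption at roughly 1460–1530 nm, broad enough for your resolution, and neighbouring wavelengths largely repeat the same information. One or two responsive bands plus a reference or two should suffice, with about 107 calibration samples to fit them. The signal is modest and overlaps water absorption, so keep the dried samples in a desiccator until scanning.

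The other question is whether urea stays put, as it would in an inert powder. Soil urease can hydrolyse some during warming, and alkaline loess can lose ammonia. However, drying soon curtails that reaction, and a reproducible fractional loss affects calibration and prediction samples alike. It would take nearly complete or erratic loss to spoil the prediction of dose, which is unlikely with prompt, uniform drying. You would need a chemical assay only to establish the absolute amount retained.

I expect the model to read close to 0.6 and 1.4 g N/kg, on the added-nitrogen scale used for calibration, with errors of roughly 0.1–0.2 g/kg. Both values lie well inside the range and should be clearly distinguished. That performance applies to this loess prepared this way, and does not establish accuracy for native nitrogen in field soils.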